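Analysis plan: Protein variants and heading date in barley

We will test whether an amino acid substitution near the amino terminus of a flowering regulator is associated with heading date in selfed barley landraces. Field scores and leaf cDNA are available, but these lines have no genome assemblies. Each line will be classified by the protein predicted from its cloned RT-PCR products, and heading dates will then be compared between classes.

Lines are usually classified by the majority clone from one primer pair, but duplicated first exons with different 5′ UTRs can amplify so unequally that the primer decides the class.

We will therefore amplify every line with two non-overlapping 5′ UTR primers, each separately paired with one 3′ UTR primer, and tally about twelve clones per reaction. Disagreements or recurring alternatives will be traced to copies or alleles by sequencing the locus and its upstream region before any association is tested. Lines confirmed to express both proteins will form their own class.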